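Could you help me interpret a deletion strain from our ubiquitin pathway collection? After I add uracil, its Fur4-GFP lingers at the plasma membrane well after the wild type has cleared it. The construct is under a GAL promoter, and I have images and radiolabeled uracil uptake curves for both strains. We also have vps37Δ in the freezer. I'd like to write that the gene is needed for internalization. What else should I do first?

Your curves cannot separate slow entry from normal entry followed by return, because uracil permits recycling. Cycloheximide can separate them, since it triggers Fur4 endocytosis while preventing detectable return.

First verify that block in vps37Δ. Give galactose for 90 minutes and glucose for 20, then withdraw carbon for an hour. Restore glucose with or without 0.1 mg/ml cycloheximide. Over the next hour, surface signal and uptake should come back only where you relied on promoter shutoff alone.

Next, start your mutant and wild type with Fur4 at the surface. Treat each with either 40 µg/ml uracil or cycloheximide, and sample for up to two hours. For the drug cultures, plot percent of initial uptake on a log axis against time and compare slopes.

A shallower mutant slope supports your internalization claim. Matching slopes, with a delay only in uracil, point to increased recycling, perhaps from poor multivesicular body sorting, although a subtle entry defect remains possible. As the triggers differ, also check that surface ubiquitination is normal and that your deletion does not worsen an ESCRT mutant's 5-fluorouracil sensitivity.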